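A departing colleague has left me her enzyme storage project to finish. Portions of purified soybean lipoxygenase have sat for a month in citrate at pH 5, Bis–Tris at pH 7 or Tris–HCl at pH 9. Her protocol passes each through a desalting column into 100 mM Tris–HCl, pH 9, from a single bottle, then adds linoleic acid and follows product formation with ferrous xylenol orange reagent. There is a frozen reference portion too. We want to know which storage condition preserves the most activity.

Seeing three buffers next to a FOX assay makes me pause. When samples carry different buffers or pH values into the reagent, equal amounts of hydroperoxide can give unequal signals, even with a large acid surplus. Comparing activity in these three solutions would call for three calibrations.

Here, though, the columns remove the storage buffers before any product is made. Every reaction takes place in Tris from the same bottle and forms the same product. Nothing is left to make the slopes differ, and an ordinary single curve is right.

First I'll exchange the three stored portions and the thawed reference into the assay buffer. I'll measure protein afterward, so that column losses don't pass for inactivation. The same bottle will supply a blank and one series of cumene hydroperoxide standards up to 75 µM.

Next I'll mix new reagent in methanol/water (9:1), bringing xylenol orange to 0.29 mM, ferrous sulfate to 2.0 mM and perchloric acid to 440 mM. I'll run triplicate reactions at equal protein and linoleic acid concentrations, alongside a substrate-only control. At each time point, 30 µL goes into 150 µL of reagent, and the standards get identical treatment. Color develops at room temperature for 15 minutes, and then I read at 570 nm.

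For the analysis, I'll subtract the control absorbance at each time and divide by the one standard slope, using only readings in the linear range. The early, straight part of each progress curve gives its rate. Retained activity is then 100 × (stored portion's rate / reference rate).

Cumene and linoleic hydroperoxides differ in color yield, but that factor cancels in this ratio, so I need no correction for it. I'll recommend whichever storage buffer retains the highest percentage, provided its lead exceeds the scatter among replicates.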